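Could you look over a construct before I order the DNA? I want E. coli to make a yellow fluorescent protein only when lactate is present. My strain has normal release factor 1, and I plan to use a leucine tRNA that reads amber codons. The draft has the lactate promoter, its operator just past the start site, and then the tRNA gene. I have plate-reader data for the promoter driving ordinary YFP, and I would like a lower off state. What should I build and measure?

First, add a hammerhead ribozyme that cuts the transcript exactly in front of the tRNA's first base. As drafted, your tRNA will be made with the operator hanging from its 5′ end. It is tempting to count on RNase P to clear that away, but this arrangement can leave a suppressor entirely inactive, with or without lactate. Self-cleavage can restore activity while preserving the DNA site your repressor needs.

For the order, hold the operators in their present positions and start the hammerhead after the downstream one. The RNA ahead of it is tolerated. Write its 5′ arm as the reverse complement of the tRNA's first several bases. Let the mature tRNA follow the cut site without even one extra nucleotide, then add a 3′ trailer the cell can process and a terminator.

Also order your original draft, a version with a catalytically inactive hammerhead, and a constitutively expressed suppressor. Test each against amber YFP in both plain and lactate medium, dividing fluorescence by optical density. The draft tells you whether the ribozyme helps, the inactive version whether cutting is responsible, and the constitutive version whether the reporter is functional.

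Please do run these. Support for the fix is limited to one promoter with one tRNA, and the reason the host's processing is inadequate is unsettled. I would not substitute a natural tRNA leader on faith, as that option is untested.

Then work on your off state. Controlling the tRNA alone may switch poorly, so express YFP from the lactate promoter as well. Change one, two or three leucine codons to amber. In your host, expect severalfold less leak at a cost of roughly half the brightness. Divide uninduced stop-free YFP by each uninduced variant for leak reduction, and each induced variant by induced stop-free YFP for retention. Take the lowest stop count that meets your target. If uninduced wells match cells lacking YFP, you will need a more sensitive assay to see further improvement.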